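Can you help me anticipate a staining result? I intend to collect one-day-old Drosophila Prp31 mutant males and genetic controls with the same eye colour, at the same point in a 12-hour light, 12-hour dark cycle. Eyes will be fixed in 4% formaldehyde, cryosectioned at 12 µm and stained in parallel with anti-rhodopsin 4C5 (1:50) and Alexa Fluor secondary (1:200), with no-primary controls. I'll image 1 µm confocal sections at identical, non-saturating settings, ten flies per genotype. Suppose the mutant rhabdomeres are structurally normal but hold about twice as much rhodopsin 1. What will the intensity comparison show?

The mutant rhabdomeres should be clearly brighter, approaching twice the control intensity after background subtraction, although immunofluorescence may compress the ratio somewhat.

Tightly packed microvilli can restrict antibody access and favour staining at the rhabdomere edge. However, cryosectioning exposes their interior, and structurally normal mutant rhabdomeres should present the same barrier as controls. Light-dependent changes in staining should also be shared, because age, eye colour and collection time are matched. Neither is likely to create or erase a twofold difference. With parallel staining and identical, non-saturating settings, ten flies per genotype should reveal the increase, seen in R1–R6, while the central R7 rhabdomere, which lacks rhodopsin 1, stays dark.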